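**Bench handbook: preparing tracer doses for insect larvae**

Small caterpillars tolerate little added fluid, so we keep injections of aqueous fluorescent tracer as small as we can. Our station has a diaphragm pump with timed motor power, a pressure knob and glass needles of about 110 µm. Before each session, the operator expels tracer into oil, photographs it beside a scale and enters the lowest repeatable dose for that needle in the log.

A quick calibration at low pressure would put the minimum about twice as high as it needs to be, and the larvae would receive unnecessary fluid.

1. **Turn the knob to maximum and select 10 ms.** This matters most. A strong start probably overcomes surface tension at the tip promptly, whereas a weak one needs longer, larger shots to be dependable.
2. **Leave restrictors off.** Brief pulses can deliver far less than steady-flow estimates predict.
3. **Measure several drops and apply V = πd³/6.** A single diameter says nothing about repeatability.
4. **Cut the time by 1–2 ms per series.** Misses or a sudden rise in scatter mark the limit, so keep the preceding setting.
5. **Ease the pressure if you see jetting.** Recalibrate afterward, because the minimum will rise.
6. **Log the result from fresh drops.** Around 25 nL with 15% scatter is a reasonable hope, but it is not well established across needles.
7. **Check pressure and duration again in tissue.** Backpressure inside a larva can change the delivered dose.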